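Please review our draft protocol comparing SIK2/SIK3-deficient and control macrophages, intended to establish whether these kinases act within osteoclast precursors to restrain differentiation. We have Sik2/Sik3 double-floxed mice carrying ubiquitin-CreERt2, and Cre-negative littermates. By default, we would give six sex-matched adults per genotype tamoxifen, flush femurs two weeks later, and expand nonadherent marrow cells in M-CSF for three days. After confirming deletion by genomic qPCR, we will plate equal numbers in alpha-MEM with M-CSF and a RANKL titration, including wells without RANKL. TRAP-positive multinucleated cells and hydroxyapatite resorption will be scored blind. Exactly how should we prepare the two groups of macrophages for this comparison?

We want the two cultures to differ only in whether the precursors themselves have SIK2 and SIK3. If we give tamoxifen to the mice, ubiquitin-CreERt2 deletes throughout the body, including in osteoblasts and osteocytes. PTH signals in those cells partly by inhibiting SIKs, so we expect deletion to mimic sustained PTH signalling, raising RANKL and remodelling the bone and marrow. Our precursors would spend two weeks in that environment before we flushed them out.

Could the later steps erase that history? Taking nonadherent cells removes most stroma, and three days in M-CSF leaves the original soluble signals behind, but neither reliably resets precursor composition or priming. Plating equal numbers does not give us equal proportions of osteoclast-ready cells. Genomic qPCR confirms deletion, and wells without RANKL reveal spontaneous differentiation, but primed cells could pass both checks and still respond more strongly to RANKL. We could therefore score more osteoclasts, blind and reproducibly, because of kinase loss in another cell type.

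We avoid that ambiguity by deleting after the cells leave the animal. This requires 4-hydroxytamoxifen, since tamoxifen depends largely on liver metabolism for activation. The drug can itself affect osteoclast formation, so we treat both genotypes identically and wash it out. Activated Cre can also impair proliferating marrow cells, which Cre-negative controls will not capture, although that would more likely blunt an increase in differentiation than create one.

So we should harvest marrow from six untreated, sex-matched mice per genotype, keeping each animal separate. We expand the nonadherent cells in M-CSF and give both groups 4-hydroxytamoxifen, taking roughly 0.3 to 1 µM for three days as a starting estimate. We then wash, rest them for a day or two in M-CSF to let residual kinase decay, confirm deletion of both genes, and plate equal viable numbers into the planned RANKL titration. Dosing the mice carries too great a risk of confounding for a cell-intrinsic claim, so we delete in culture.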